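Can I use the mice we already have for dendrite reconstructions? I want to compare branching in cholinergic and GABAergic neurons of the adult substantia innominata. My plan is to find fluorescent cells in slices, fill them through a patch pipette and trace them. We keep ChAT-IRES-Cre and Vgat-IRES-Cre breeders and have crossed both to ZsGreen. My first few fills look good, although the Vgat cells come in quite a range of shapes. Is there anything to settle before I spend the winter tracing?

Best answer: Your ChAT cross is probably fine, but label the GABAergic group with a virus.

A cross marks a neuron for life if it ever made Cre. With Vgat-IRES-Cre and ZsGreen, that can include anywhere from over half to nearly all of the cholinergic neurons in the basal forebrain, so you could be tracing the same cell type in both groups. A Cre-dependent virus given to an adult responds only to Cre present after injection, and picks up just a few percent of them. With ChAT-Cre, both routes usually label almost exclusively cholinergic cells.

Here is how to set up the viral group.

1. Get a fluorophore-only DIO or FLEX AAV, such as hSyn-DIO-mCherry. Serotype 10 at a few times 10^12 genome copies per ml is a sensible start.
2. Test your atlas coordinates with a pilot injection. Then put about 30 nl into one side of roughly eight-week-old driver mice, including some for histology, and inject Cre-negative littermates too.
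3. Wait four weeks.
4. Confirm that the Cre-negative brains are essentially dark. If they aren't, reduce the titer or switch batches. Check the labeled cells in Cre-positive brains by Vgat in situ hybridization.
5. Once those checks pass, cut 250 µm coronal slices in cold NMDG solution. Patch away from the track and fill with biocytin, which lets you both trace cells and confirm their identity.

Patchy coverage is fine, since you only need a few cells per slice. If you later add a viral chemogenetic receptor, label its controls virally as well.

However you label the cholinergic group, immunostain for ChAT and divide double-labeled cells by all fluorescent cells in your sampling area. Aim for at least 95%, and drop any mouse from the cross with obvious off-target expression. Labs have had mixed results, so test your own driver and reporter before you start tracing.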